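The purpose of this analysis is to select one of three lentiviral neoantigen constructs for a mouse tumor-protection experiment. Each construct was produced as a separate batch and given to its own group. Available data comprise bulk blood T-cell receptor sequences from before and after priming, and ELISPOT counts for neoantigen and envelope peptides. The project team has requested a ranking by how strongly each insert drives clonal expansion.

Ranking will await sequenced empty-vector controls matched to each construct's production, dose, route and schedule. Empty vector can reduce diversity as much as vaccine despite weak envelope ELISPOT, so raw drops could merely rank the preparations.

At equal depth, we will calculate each animal's log10(D_after/D_before), with D = exp(−Σ p ln p) over clonotype frequencies p, and credit inserts only with the excess over controls. We will likewise compare V/J usage and occupancy by clones above 1%, which may discriminate better. No construct will be rejected merely because its diversity drop matches its control's.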